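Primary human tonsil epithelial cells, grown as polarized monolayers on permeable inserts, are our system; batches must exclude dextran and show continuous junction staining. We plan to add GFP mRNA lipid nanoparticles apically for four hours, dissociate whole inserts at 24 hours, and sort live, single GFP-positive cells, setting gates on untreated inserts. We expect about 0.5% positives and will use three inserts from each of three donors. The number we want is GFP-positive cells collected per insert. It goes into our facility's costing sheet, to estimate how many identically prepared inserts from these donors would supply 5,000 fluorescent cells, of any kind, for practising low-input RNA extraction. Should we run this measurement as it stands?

For this number to serve the costing sheet, the pilot inserts must resemble the later ones, the sorted cells must be the kind wanted, and the counts must be large enough to use.

The later inserts will be identically prepared from the same donors, with the same dextran and junction criteria, so the first condition is covered. Three inserts from each donor will give a rough spread within and between donors, which is enough for budgeting.

At 0.5%, I wonder whether the positives would be unusual cells, perhaps at the insert rim or beside small defects that the barrier checks miss. Dissociating whole inserts erases that information. That would matter for a claim about apical delivery through intact epithelium, but fluorescent cells of any kind will do here, and identical inserts should supply them at a similar rate.

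Could some positives be autofluorescent? Untreated inserts set the background, and live, single-cell gating removes dead cells and clumps. Nanoparticle exposure might nudge a few cells over the gate, but these would still contain RNA and serve for extraction practice.

Are there enough to count? If an insert yields around 100,000 cells, I would expect about 500 positives, with counting noise near 5%. Even 100 positives would give only 10% noise. Those cases imply about ten or fifty inserts, and finding out which is nearer is the point of the measurement.

Losses seem the likeliest trap, since tight monolayers can dissociate poorly and sorting discards some cells. However, the endpoint is cells collected per insert, so dissociation losses, death and sort aborts are already included, just as they will be in the real preparation. Dividing 5,000 by that yield gives the figure the facility needs.

The measurement matches its purpose, and I would run it as it stands.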